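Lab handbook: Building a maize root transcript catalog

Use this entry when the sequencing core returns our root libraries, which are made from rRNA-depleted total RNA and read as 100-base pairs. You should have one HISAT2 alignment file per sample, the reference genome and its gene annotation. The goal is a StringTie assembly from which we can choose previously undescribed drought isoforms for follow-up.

An unspliced read from a repeat can score better when split between two nearby copies, so HISAT2 reports introns that never existed. These can have canonical motifs and recur in every plant, which defeats support thresholds.

1. Run EASTR on each alignment file before StringTie. It aligns 100-base windows centered on each junction's two splice sites, because false introns join similar sequences.
2. Let it count genomic hits for the similar segments and for the 30 bases spanning the spliced junction. Multiple copies or a contiguous match suggest that no splicing was needed.
3. Remove alignments supporting flagged junctions. Do not remove everything overlapping a transposon, since some of those introns are real.
4. Screen the guide annotation too, because it can carry the same errors.
5. Assemble with and without filtering. Expect unannotated introns to fall by a few percent and nearly all reference transcripts to remain. Inspect losses in tandem gene families, where real exons resemble each other.

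Flags rest mainly on annotation agreement, so test your chosen isoforms independently.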